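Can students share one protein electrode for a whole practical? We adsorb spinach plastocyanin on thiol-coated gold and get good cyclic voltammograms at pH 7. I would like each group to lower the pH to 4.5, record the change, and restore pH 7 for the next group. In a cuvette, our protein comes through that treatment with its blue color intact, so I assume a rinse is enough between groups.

Rehearse it on that exact coating first. Surviving acid in a cuvette does not guarantee surviving it on an electrode. A protein can remain attached yet stop exchanging electrons for good, apparently through a change in shape. Your first group could then leave everyone else with a flat trace. The evidence is too limited to predict whether plastocyanin will do this, but checking is easy.

Integrate a peak at pH 7 after subtracting the baseline. Move to 6.5 for as long as students would, restore pH 7, and integrate again. The second area divided by the first is your recovery. Repeat with newly prepared films at 6.0, 5.5, 5.0 and 4.5. Alongside, rinse a control equally often using only pH 7 buffer, since handling also costs signal.

A wave that fades and comes back reflects a reversible change. If it stays well below the control, replace the film and keep the class above that pH. Do not let students read a midpoint from the residual bump. Repeat the rehearsal whenever you change the thiol.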